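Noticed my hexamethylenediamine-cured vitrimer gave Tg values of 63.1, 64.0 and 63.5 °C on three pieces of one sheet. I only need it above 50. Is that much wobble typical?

Yes, that's typical. A spread of 0.9 °C is good repeatability, since differences of a degree or two commonly come from sample contact, baseline placement or specimen clamping alone. Your lowest value clears the requirement by 13 °C, so report 63.5 °C with a standard deviation of 0.5 °C (n = 3) and carry on.

Give the method and heating rate alongside the number, because the definition of Tg matters more than your scatter. A DMA tan delta peak often sits 10 to 20 °C above the DSC midpoint, so use whichever your requirement specifies. If the real need is for the part to stay stiff at 50 °C, look at the storage modulus there, as softening begins below the quoted Tg.

For future sheets, keep the same cure and measurement settings, and expect slightly more variation between batches than within one.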